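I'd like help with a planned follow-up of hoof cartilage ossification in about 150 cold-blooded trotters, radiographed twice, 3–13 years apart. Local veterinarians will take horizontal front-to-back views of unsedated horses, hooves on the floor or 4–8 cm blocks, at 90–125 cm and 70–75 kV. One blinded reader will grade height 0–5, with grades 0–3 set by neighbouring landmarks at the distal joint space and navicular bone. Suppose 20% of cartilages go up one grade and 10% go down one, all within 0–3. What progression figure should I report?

Let's start with the 10% that go down. Ossified cartilage isn't expected to turn back, so we should read those mostly as measurement error, and the same error will push other cartilages up.

Where would it come from? The tip and its landmarks lie at different depths along the beam, so beam height, block height and stance shift their projected positions. With roughly 2–3 cm between them, a 5–10° change gives about 2–5 mm, enough to cross closely spaced grade boundaries. A blinded reader can't undo that. Distance and kilovoltage matter less, since magnification affects tip and landmarks almost equally.

If errors are symmetric, about ten of our twenty percentage points of upgrades are noise. Symmetry is only approximate, though: grade 0 can't fall, and a systematic change in technique between visits could shift everything one way.

So we shouldn't report 20% as progression. We report 20% up, 70% unchanged and 10% down, giving a net upward shift of 10 percentage points, with an interval clustered by horse. That is only a rough estimate of true progression. To firm it up, we standardise block height and beam centring, and re-radiograph a subset the same day after repositioning.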